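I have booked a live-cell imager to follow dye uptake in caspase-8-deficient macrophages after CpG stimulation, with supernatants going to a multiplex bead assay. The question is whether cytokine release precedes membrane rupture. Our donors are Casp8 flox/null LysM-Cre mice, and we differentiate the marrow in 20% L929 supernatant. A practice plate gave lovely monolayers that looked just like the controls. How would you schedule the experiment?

Your donors carry a null allele, which leaves each cell one excision away from losing caspase-8. That may happen while progenitors still depend on the protein, so those lovely monolayers could consist of cells that escaped Cre. Test them by PCR and immunoblot before using your booking.

I would switch to flox/flox LysM-Cre donors, in which complete loss may come late enough to be survivable, and use Cre-negative littermates for comparison. Drop the L929 supernatant, whose M-CSF content varies, and differentiate in 100 ng/mL recombinant M-CSF. Neither change has been shown to suffice alone, and success differs among labs, so verify deletion, yield and macrophage markers in a small batch.

Replate on day 6. On day 7, start imaging, add 5 µg/mL CpG, and collect supernatants at 3, 6 and 12 hours. Image unstimulated wells too, because deficient cells die more even at rest. Keep necrostatin-1 out of the growth medium, since it suppresses much of the cytokine phenotype. To test RIPK1 dependence, add it at 30 µM to separate wells along with the CpG.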